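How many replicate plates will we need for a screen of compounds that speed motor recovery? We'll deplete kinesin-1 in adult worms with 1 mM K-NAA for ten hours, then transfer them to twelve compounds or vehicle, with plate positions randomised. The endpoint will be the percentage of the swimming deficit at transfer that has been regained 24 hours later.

Position effects often trouble screens, but your randomisation deals with those. Before counting plates, look at the denominator, which assumes that impairment peaks when exposure stops. An output distant from the target may respond many hours late, possibly sustained by what the protein has already supplied, and can keep falling while that protein remains scarce.

Adult swimming is nearly normal after ten hours and badly impaired a day later, by which time crawling has recovered. You would divide by almost zero, and vehicle animals would show negative recovery. A compound that merely postponed decline could rank first, however many plates you ran.

Behaviours lag protein loss by different amounts, and depletion persists beyond washout, so establish the timing first. Map swimming and crawling over 1 to 24 hours of continuous auxin in age-matched adults. Next, follow both, with protein, in vehicle animals at 0, 24 and 48 hours after the pulse. Define recovery from the observed low point, relative to undepleted controls, and calculate replicates from the between-plate variation in that endpoint.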